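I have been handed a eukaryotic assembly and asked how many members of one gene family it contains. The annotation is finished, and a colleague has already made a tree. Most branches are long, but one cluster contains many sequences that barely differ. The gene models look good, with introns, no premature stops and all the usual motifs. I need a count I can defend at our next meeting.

My instinct is to check depth and count them. But normal depth would only tell me that the copies exist. A large DNA virus integrated many times could supply them all, and viral genes can have introns and good motifs too. I need to know how far the repeated sequence goes.

I'll check known viral and repeat sequences, then align the flanks. If the neighbors repeat too, I won't assume haplotypes. I'll gather BLASTN matches and extend a consensus to both termini, ideally three loci deep, even if that takes hundreds of kilobases. Profile searches for viral polymerase, capsid and envelope genes should help identify it.

Then comes the comparison that matters. Total nonoverlapping matched length divided by consensus length gives me the unit's copy number, which I can check against half its host junctions. Does that resemble the size of my cluster?

Either way, I'll place each gene individually and report host, virus-borne and unresolved copies separately. If the flanks are ordinary host DNA, I'm back to duplication, gene conversion or alleles.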